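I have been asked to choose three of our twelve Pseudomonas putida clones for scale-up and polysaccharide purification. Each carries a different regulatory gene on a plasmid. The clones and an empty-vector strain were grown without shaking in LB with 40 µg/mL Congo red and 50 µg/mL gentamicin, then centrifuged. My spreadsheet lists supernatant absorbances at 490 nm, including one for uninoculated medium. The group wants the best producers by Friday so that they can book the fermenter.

The shortlist depends on missing dye being bound dye, and I cannot assume that here. Gentamicin can precipitate Congo red, and the precipitate would have gone into the pellets. Could the uninoculated tube rescue the ranking? It could not do so reliably, since less soluble dye was available and each clone may have altered how much precipitated. I need a rerun before choosing.

I will keep gentamicin in the overnights, resuspend the cells in antibiotic-free LB, and start them at OD600 0.05 with 40 µg/mL dye. No assay culture or control will get gentamicin. After static incubation, I will break up pellicles, spin at 14,000 × g for five minutes, and read at 490 nm against LB.

Percent bound is 100 × [1 − (S − B)/C], with S the sample, B its dye-free culture, and C the cell-free dye medium. If growth differs, I will normalize to biomass. Plasmid loss could make a good producer look ordinary, so I will also compare endpoint colony counts with and without gentamicin before naming three clones.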